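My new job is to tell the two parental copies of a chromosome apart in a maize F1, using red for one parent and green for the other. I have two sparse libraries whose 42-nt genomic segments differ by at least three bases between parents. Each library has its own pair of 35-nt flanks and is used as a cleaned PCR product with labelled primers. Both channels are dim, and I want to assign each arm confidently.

I should count exposed sequences before ordering secondaries. Two flanks per library suggests four oligos overall, but each PCR product contributes two strands that both bind the chromosome. Each colour therefore presents two flanks plus their reverse complements. I need four secondaries per colour, making eight. The shorter order would cap me at three dyes per strand instead of five. Complementary secondaries may pair in the mix, but I still expect a net gain.

I will specify 33-mers, leaving off the two bases next to the insert, and have both ends labelled to match that library's primers. Each set becomes a 10 µM premix. About 1 µL of each probe and each premix goes into hybridization mix, totalling 18–20 µL. I will denature it all at once and leave it on the denatured slide overnight at 37°C.

There is little evidence on how well this transfers between preparations, so I will check zero, two and four secondaries per colour without changing exposure. I must also check the F1 for cross-hybridization, since each homologue should show mainly its own colour.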